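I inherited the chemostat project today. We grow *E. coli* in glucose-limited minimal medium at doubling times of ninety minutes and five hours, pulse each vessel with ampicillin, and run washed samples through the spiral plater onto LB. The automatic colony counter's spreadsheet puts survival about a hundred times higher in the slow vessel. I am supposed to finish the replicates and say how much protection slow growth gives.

What does a cell have to do to reach that spreadsheet? It must survive ampicillin and then grow on rich agar. Damaged survivors from fast cultures can fail that second test, leaving counts tens of times too low, while slow cultures may lose almost nothing. Repeating the plates would only repeat that bias.

I need most probable number counts. I'll wash samples, restore their volume in drug-free vessel medium containing enough glucose for visible growth, and run six tenfold series each, out to sterile wells. I'll seal them against evaporation and wait until no more turn cloudy, allowing for lag plus about 28 doublings. An MPN table gives the concentrations, and I'll divide each by its pre-pulse MPN. Six series leave roughly threefold uncertainty either way, so I still need independent runs.

I don't know how large the loss is in chemostats, so the same suspensions will go through the spiral plater too. MPN divided by the plate count should be near one before the pulse. If that ratio differs between vessels afterward, I'll report protection from MPN.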